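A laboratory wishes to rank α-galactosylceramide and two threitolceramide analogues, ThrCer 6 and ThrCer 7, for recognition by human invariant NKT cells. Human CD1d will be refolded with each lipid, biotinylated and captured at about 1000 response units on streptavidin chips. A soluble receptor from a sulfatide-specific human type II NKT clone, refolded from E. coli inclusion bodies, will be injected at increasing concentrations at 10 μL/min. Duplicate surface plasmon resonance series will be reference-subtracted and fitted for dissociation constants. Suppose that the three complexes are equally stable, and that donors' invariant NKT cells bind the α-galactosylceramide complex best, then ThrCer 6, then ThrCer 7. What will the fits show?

The fits will most likely give no meaningful dissociation constants, because all three complexes should show little or no binding after reference subtraction. They will not recover the donors' ranking.

The receptor comes from the wrong kind of NKT cell. Invariant NKT cells recognise α-galactosylceramide and its threitol analogues through a Vα24-Jα18 chain paired with Vβ11. Type II NKT cells use different receptors and characteristically fail to recognise α-galactosylceramide. Any weak binding by this sulfatide-specific receptor would reflect its own preferences.

One might worry that a single receptor on a chip cannot represent polyclonal cells. With an invariant receptor that would be a small concern, since the conserved α chain makes the main headgroup contacts, and β-chain variation tends to change overall affinity more than lipid order. This receptor lacks that shared recognition site altogether.

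The laboratory should refold a human Vα24-Jα18/Vβ11 receptor and repeat the series. That should give the lowest dissociation constant for α-galactosylceramide, followed by ThrCer 6 and then ThrCer 7.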